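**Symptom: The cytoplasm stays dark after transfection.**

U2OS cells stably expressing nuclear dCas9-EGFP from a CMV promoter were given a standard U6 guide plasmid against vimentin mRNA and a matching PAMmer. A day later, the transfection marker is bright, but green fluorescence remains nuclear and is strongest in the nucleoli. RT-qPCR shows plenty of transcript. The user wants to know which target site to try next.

Blaming the target site could discard a good spacer. Bright nucleoli suggest unloaded dCas9, because one U6 cassette may not keep up with CMV-driven protein, however abundant the transcript.

Keep the spacer and put three to six cassettes on one plasmid, each with its own U6 promoter, spacer, scaffold and terminator. If possible, switch to Tet-On dCas9 and titrate doxycycline until nuclei are visible and the cytoplasm is dark without guide. The shortage is inferred, so check that adding cassettes dims the nucleoli and raises cytoplasmic signal above a copy-matched non-targeting control.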